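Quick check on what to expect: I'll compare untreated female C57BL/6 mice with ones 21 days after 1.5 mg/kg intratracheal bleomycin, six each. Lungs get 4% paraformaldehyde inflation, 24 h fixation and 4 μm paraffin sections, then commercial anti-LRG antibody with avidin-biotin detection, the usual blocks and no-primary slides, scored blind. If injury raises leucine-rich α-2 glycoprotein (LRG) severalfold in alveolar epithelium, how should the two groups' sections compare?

I'll set the rates side by side first. Inflation puts fixative within micrometres of the alveolar cells, and even thickened fibrotic patches are only roughly a millimetre across. Formaldehyde crosses that in about an hour, so 24 hours should fix both groups comparably and retain intracellular LRG.

Next I wonder about plasma, since LRG circulates at roughly tens of micrograms per millilitre and injured lungs leak. To mislead me, that would have to swamp the epithelial signal. But leakage peaks in the first week or so and has eased by day 21, and it gives diffuse luminal or interstitial staining that I can distinguish from cytoplasm.

Could detection saturate? Avidin-biotin amplification compresses intensity, but hiding a severalfold rise would require untreated epithelium to be near the ceiling already. That is unlikely with ordinary titration and equal development times, while the blocks and no-primary slides cover endogenous background.

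I expect clearly stronger, more widespread alveolar epithelial staining after bleomycin, patchy and most evident in and around fibrotic areas. Untreated lungs should show weaker staining, and no-primary slides should be essentially blank. The scores should be higher after bleomycin, though I wouldn't read their ratio as the fold change in protein.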